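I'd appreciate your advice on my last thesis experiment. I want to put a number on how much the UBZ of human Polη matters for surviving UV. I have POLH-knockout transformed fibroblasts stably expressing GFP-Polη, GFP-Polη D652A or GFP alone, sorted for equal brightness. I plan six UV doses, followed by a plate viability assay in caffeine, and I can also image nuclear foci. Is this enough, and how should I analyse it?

You need a deletion as well. D652A alone may exaggerate the need for ubiquitin binding, because UBZ point mutants can build up poorly on chromatin and leave cells much more sensitive than a nuclear-targeted fragment with no UBZ does. Equal GFP brightness won't warn you.

First, make that fragment. End Polη at residue 511 and attach a nuclear localization signal to its C terminus, since the native signal will be gone. The PCNA-binding box PIP2, around residue 707, will be gone too, so make full-length protein with only that box mutated. It should behave much like wild type.

Second, ask whether PCNA binding is covering for the UBZ. Put alanines at the conserved hydrophobic positions of PIP1 (around 443) and PIP3 (around 483) in both new constructs. Losing one or two boxes is well tolerated, while losing three impairs rescue. If the boxless fragment does worse still than the boxless full-length protein, that argues for a UBZ contribution.

Third, sort the new stable pools to match your others, and spend your imaging time on fractionation. PIP2 mutants protect cells without making foci, so pictures would mislead you. Treat UV-exposed and mock-treated cells from every pool with mild detergent, then digest the pellets with micrococcal nuclease. Blot the whole-cell, soluble, chromatin and insoluble samples together.

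Fourth, run your dose series and interpolate the dose at 37% viability. Each construct's fractional loss of rescue is (wild type − construct)/(wild type − GFP alone).

Should D652A prove both scarce on chromatin and weaker than the fragment, the gap cannot be credited to ubiquitin binding, which neither has. Your number is then the fragment's loss minus the PIP2 mutant's, and it will probably show partial dependence. Agreement between the designs, with normal chromatin levels, would make the attribution firmer.

In the thesis, call the figure approximate. The fragment also lacks RAD18-binding, REV1-binding and regulatory sites, and you are measuring ectopic protein in a brief assay with caffeine. Leave the cause of any extra D652A defect open, as it has not been established.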